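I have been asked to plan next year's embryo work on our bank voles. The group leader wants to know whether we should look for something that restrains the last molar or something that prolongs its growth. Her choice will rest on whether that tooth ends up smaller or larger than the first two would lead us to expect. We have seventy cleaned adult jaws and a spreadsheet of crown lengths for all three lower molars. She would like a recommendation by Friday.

The spreadsheet has no widths. That matters because width can change along the row differently from length, so a long, narrow third molar could exceed the inhibitory cascade prediction in length and fall short in area. Neither measure is established as better. We could spend a year explaining a direction that depended on how we held the calipers.

I will take replicate maximum lengths and widths from the same jaws and multiply them for area. For each vole I will calculate D = (M3 − 2M2 + M1)/M1 twice, once per measure, then bootstrap a 95% interval for each mean.

If both intervals lie above zero, I can call the tooth larger than predicted, and if both lie below, smaller. Anything else means giving her two labelled results and examining width ratios before suggesting a mechanism. The embryo question might then concern crown shape.

Reversal is documented in just one species, so our voles may show none. Calculating both is how I will find out.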